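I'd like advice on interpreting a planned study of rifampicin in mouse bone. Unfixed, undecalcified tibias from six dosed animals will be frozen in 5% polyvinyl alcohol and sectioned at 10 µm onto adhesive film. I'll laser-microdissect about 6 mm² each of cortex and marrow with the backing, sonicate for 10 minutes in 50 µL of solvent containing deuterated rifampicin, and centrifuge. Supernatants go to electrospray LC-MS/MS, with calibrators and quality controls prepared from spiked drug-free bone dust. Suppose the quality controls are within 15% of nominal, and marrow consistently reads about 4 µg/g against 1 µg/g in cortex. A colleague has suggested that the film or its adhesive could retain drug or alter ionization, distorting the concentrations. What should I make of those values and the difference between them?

Deuterated rifampicin elutes with the drug and experiences essentially the same ion suppression or enhancement, so their ratio corrects for anything the adhesive does in the source. It also largely tracks losses of dissolved drug onto surfaces.

Your bone-dust controls contain no film, so retention is best judged by scale. A 6 mm² piece of backing, assuming a thickness of a few tens of micrometres, occupies roughly 0.1 to 0.2 µL in 50 µL of solvent. To hold even a fifth of the drug, it would have to concentrate rifampicin roughly a hundredfold over a solvent chosen to dissolve it, despite sonication. That is unlikely. Both tissues also carry the same area of film, so any proportional loss would cancel in their ratio.

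I would take the values as measured: about 4 µg/g in marrow and 1 µg/g in cortex, with quality controls supporting accuracy within about 15%. Report total rifampicin as roughly fourfold higher in marrow at the sampling time, with the variation across your six mice.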